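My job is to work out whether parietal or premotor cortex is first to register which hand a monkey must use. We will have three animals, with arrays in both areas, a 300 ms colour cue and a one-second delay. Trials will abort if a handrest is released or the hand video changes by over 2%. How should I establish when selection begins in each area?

I could take the first bin in which left and right trials differ. But I would be relying on a pass-or-fail rule to make the behaviour identical, and a ceiling on size doesn't do that. Whatever stays beneath the ceiling can still vary with condition, and averaging preserves anything consistent.

Here a monkey might stir the cued hand very slightly. The command, or the sensation that follows, could give a short burst of hand tuning. An onset measure would seize on that burst, and I might declare that parietal cortex chooses first when it is only feeling a finger move. The evidence for this explanation is thin and correlational, but my whole result hangs on those early bins.

So, since a 2% limit can admit instruction-specific movements, I'll analyse the hands before the latencies. I'll store continuous luminance and centroid position for each, referenced before the cue so that early twitches aren't hidden. For each monkey, using accepted trials only, I'll predict the instructed hand by cross-validated linear discriminant analysis, through cue and delay, and compare with shuffled labels. Where that succeeds, I'll lay each hand's trace beside the neural onset and label the tuning possibly movement-related. Then I'll see whether the early tuning appears in monkeys whose motion predicts nothing, and rank the areas from those animals.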